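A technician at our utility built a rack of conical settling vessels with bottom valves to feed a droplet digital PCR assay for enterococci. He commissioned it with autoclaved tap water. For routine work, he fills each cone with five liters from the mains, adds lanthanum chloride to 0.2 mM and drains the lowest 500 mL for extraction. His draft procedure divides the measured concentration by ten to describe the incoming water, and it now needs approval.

Taking the volume reduction as the enrichment factor is customary, but it assumes that every cell sinks. In non-autoclaved mains water, lanthanum alone may give no enrichment, making his answer about tenfold too low. Digital PCR cannot count cells that stayed in the cone.

The essential revision is to dissolve 8.4 g of sodium bicarbonate in each five liters (20 mM) before adding 10 mL of 100 mM lanthanum chloride. Merely moving the pH within 7 to 9 will not do this job. He should mix for 20 minutes, settle for 60 and homogenize the drained portion.

Evidence for this recipe is limited to one-liter samples, and capture differs among species. He should therefore test the cones with enterococci spiked into fresh mains water, replicating 0, 10 and 20 mM bicarbonate. Drained copies divided by drained plus remaining copies should exceed roughly 60%, while 10% signals failure. Reported counts also need correcting for recovery against a directly extracted spike. If the cones perform poorly, ultrafiltration is the alternative.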